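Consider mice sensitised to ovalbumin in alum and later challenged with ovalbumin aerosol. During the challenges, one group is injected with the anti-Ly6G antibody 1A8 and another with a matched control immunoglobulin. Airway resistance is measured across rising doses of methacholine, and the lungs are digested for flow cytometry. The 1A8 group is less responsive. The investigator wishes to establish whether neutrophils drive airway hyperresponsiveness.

The usual first move is to verify that neutrophils have gone and assign the improvement to them. In an allergic lung this is insufficient, since a substantial share of eosinophils may display Ly6G and be removed by the same injections. The share is poorly documented across models and must be measured locally, in challenged mice given no 1A8, against a fluorescence-minus-one control.

The decisive measurement is the absolute eosinophil count. Define these cells by high side scatter, CD11b, Siglec-F and low CD11c, and confirm their morphology. Keep Ly6G out of both granulocyte gates, because treatment blocks its detection and excluding positive cells conceals the susceptible eosinophils. Express the loss of eosinophils, neutrophils and CD4 T cells as 100 × (1 − treated count / control count).

Where eosinophils decline, run anti-CCR3 beside its own isotype, confirming that neutrophils survive and that eosinophil removal at least matches that under 1A8. Unchanged resistance then supports a role for neutrophils. Improvement with both antibodies leaves their role open until 1A8 is tested in animals already lacking eosinophils.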